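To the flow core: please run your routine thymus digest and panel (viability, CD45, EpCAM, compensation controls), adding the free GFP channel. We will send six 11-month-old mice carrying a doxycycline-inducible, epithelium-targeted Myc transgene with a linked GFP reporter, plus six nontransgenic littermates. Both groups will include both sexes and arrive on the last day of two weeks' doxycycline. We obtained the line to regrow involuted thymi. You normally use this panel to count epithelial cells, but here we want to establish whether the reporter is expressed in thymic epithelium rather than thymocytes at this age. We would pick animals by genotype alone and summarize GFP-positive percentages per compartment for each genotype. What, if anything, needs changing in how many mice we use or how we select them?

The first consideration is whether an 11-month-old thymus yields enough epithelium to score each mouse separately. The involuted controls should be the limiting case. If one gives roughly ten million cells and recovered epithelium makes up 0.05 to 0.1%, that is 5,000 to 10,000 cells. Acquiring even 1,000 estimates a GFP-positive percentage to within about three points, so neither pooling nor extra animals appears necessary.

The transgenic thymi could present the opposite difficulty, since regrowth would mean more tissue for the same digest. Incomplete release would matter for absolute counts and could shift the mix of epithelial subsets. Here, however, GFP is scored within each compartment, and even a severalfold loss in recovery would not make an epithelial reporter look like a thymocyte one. The point to settle about selection is therefore whether anything beyond carrying the transgene qualifies an animal for this measurement. Regrowth is the eventual purpose of the line, but the present endpoint is which cells are green, and that can be read in a thymus of any size. Genotype is a sufficient criterion.

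The planned controls also make each animal interpretable. Aged stroma can fluoresce in the GFP channel, and the doxycycline-treated littermates show how much. Thymocytes adhering to epithelial cells could mimic misplaced expression, but such events should be positive for both CD45 and EpCAM, which the panel distinguishes. Two weeks is ample for GFP to accumulate, and arrival on the final dosing day avoids a washout period.

Variation between animals is unlikely to defeat a group of six. Sex affects thymus size, but both sexes are represented, and each mouse supplies its own comparison between compartments. If expression occurred in only half of carriers, six would still include at least one expresser about 98% of the time.

The number and selection of mice can stand. Proceed with six per genotype and report GFP-positive percentages for each compartment as proposed.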